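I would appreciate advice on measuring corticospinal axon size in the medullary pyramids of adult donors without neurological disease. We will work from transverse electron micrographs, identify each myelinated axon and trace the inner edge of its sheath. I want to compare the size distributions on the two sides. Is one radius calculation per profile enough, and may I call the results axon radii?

The usual approach is to calculate one radius and call it axon size, and its weakness appears when that radius is inferred from diffusion MRI. In the healthy corticospinal tract, spherical-mean and spherical-variance estimates are each repeatable but differ consistently. MRI users should obtain both and report effective MR radii if the difference holds.

You will be identifying and outlining each axon yourself. No diffusion signal model stands between the image and the measurement, so that problem does not arise, and ordinary morphometry is appropriate.

Calibrate the pixel size and choose fields by systematic random sampling, with the tracer unaware of the side. Use an unbiased counting frame so that large profiles are not preferentially lost at image edges. Measure each enclosed area A and calculate r = √(A/π). Process both sides identically, and state the fixation method and any shrinkage correction. Summarise each side within each donor, then make paired comparisons with the donor as the unit.

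Go ahead with one calculation per profile, and report your measurements as axon radii in fixed tissue.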